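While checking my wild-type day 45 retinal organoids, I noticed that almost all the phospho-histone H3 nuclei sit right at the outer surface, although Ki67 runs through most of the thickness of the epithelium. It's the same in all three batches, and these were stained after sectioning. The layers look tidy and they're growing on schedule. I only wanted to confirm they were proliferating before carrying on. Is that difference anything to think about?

No, that is exactly what healthy day 45 retinal neuroepithelium should look like, and you can carry on.

The two markers report different things. Ki67 labels cycling cells through most of the cell cycle, while strong phospho-histone H3 staining marks only late G2 and mitosis. Retinal progenitors move their nuclei as they cycle, replicating DNA deeper in the epithelium and travelling to the apical surface to divide, a process called interkinetic nuclear migration. In retinal organoids the apical surface faces outward, so you get a thin row of mitoses around the rim and a broad band of Ki67 beneath it. Mitosis is brief, which is why there are far fewer phospho-histone H3 nuclei.

Because you stained after sectioning, the antibodies had equal access to every depth, so poor penetration doesn't explain the rim. The occasional deeper mitosis is normal too. You may also notice a mostly Ki67-negative layer on the inner side, which is where newly born ganglion cells settle at this age.

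With the same pattern in three batches, tidy layers and normal growth, you have the confirmation you wanted and don't need any extra stains. Save a few representative images with their acquisition settings, since they will make a useful wild-type reference for any mutant or treated organoids later.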